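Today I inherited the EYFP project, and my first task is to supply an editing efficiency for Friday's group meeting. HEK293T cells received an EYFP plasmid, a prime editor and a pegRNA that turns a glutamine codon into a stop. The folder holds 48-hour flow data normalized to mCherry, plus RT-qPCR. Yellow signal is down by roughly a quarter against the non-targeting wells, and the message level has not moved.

A reporter can lose protein just from having a nickase aimed at it, with no edit written and no fall in mRNA. My quarter therefore probably overstates editing, whatever the qPCR says.

I will rerun the plate with extra wells pairing this pegRNA with H840A nickase that has no reverse transcriptase. Their drop relative to the non-targeting wells is my background. For efficiency, I will deep-sequence DNA from the same 48-hour harvest and divide exact edits by aligned reads. On Friday, I can only report reduced protein, with editing unmeasured and probably lower.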